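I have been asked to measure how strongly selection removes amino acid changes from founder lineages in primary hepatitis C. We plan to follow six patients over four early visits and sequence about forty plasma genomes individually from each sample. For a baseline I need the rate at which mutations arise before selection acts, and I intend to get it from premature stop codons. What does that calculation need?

It needs a count of mutation events. The standard argument says that stops are lethal, so each one I see is new. But in acute hepatitis C the same stop can turn up in several genomes from one patient, across visits. With forty genomes per sample, ordinary polymerase errors and similar rates among sites, coincidence is negligible. Such copies probably come from one mutation, and counting them all would raise my baseline and exaggerate selection.

First, I will list every stop by position, patient, visit and neighbouring bases.

Second, before merging anything, I will look for host editing, such as G-to-A changes at tryptophan codons. At APOBEC3 sites in HIV-1 cellular DNA, identical stops arise independently, and merging them can throw away more than half the stops. If I find editing sites here, they get their own rate, and I will merge their copies only with evidence of shared ancestry, such as the same rare mutations outside editing contexts.

Third, I will check each remaining repeat. The number of copies expected by chance is the number of genomes sequenced times the typical rate of that substitution. A repeat far above that and confined to one of the six patients is one event, especially if it spans visits. Any other repeat goes into a separate analysis as a possible hotspot, artifact or coincidence, and stays unmerged unless I can show common descent.

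Fourth, I will calculate the per-site rate as 3S/T, treating substitutions as equally likely. S is the number of events. T is the number of possible single-base changes that create a stop, summed over all genomes, leaving out the sites I set aside.

Nobody has shown that merging gives a more accurate rate. Reverse transcription errors and inherited stops seen only once also remain, so the figure will probably still be high. I will use the once-per-patient rate as my baseline and show the unmerged rate next to it.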